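Why would yeast die from a protein-disposal tag that has never been activated? When the tag is attached to a weakened kinase, the cell's sole source of an essential activity, it probably tips that activity below what survival requires. A shorter tag is no cure. Simply carrying an attachment can cost a protein some of its function.

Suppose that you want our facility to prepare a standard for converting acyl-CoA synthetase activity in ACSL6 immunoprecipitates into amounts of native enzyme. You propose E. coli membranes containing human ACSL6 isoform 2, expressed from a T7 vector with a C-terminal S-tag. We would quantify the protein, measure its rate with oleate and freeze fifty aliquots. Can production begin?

Your conversion assumes that a molecule with an extension works as fast as one without. Extensions near working surfaces can obstruct them, however normal the protein's abundance looks. The S-tag here corresponds to the unactivated disposal tag, except that an impaired standard would still give a tidy calibration line. If each standard molecule did less work, you would overestimate the enzyme in every sample.

For ACSL6, even a short C-terminal tag can bring activity per enzyme down about tenfold relative to an N-terminal tag, probably by impeding closure of the catalytic site. This has not been consistent across laboratories, so we ask for a check before production.

The yeast can be saved by bypassing the weakened step, but a standard must perform that step normally. Please supply a full-length construct with N-terminal hexahistidine and the native C-terminus, together with an untagged one. We will express these, your original and empty vector separately, quantify with one anti-ACSL6 antibody, and compare background-subtracted Vmax and Km. Order the fifty aliquots from a tagged construct only if it matches the untagged enzyme.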